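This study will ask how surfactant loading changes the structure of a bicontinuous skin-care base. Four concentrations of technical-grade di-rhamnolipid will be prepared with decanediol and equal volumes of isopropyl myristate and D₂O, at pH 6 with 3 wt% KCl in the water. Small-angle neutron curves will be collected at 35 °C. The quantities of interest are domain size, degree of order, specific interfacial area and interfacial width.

Primary outcomes. The period d and correlation length ξ will come from Teubner–Strey fits restricted to the peak, with multiple scattering corrected in strongly scattering samples. Domain size will be d/2.

Secondary outcomes. Background-subtracted tails will be fitted to I = Kq⁻⁴exp(−q²t²). Area per volume will be S/V = πφ(1−φ)K/Q, with Q the invariant and φ the oil fraction of oil plus water. Both S/V and the roughness t will be designated apparent. A plateau is expected at this pH and salinity, but it will not lift that designation, because di-rhamnolipid still gives low t and somewhat high S/V under these conditions.

Checks. Plots of q⁴exp(q²t²)I against q will be inspected, and both secondary outcomes withheld wherever a shoulder spans high q. Each area will be compared with 14φ(1−φ)/d. Any excess beyond fit and background uncertainty will be recorded as a discrepancy, without deciding which estimate is true.

Interpretation. Small t will not be described as a sharp interface. The effect of loading will be judged from changes in d and ξ.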